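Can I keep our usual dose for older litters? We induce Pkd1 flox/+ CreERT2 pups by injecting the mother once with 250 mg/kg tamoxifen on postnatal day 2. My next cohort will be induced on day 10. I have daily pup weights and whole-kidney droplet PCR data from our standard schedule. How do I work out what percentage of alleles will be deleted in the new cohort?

Most people would scale the early value by milk intake per gram of pup, but that can overshoot measured late deletion at least tenfold. A schedule that reads as a quarter deleted at day 2 may read near 1% at day 10.

Pilot day 10 in several litters and measure Pkd1 directly, alongside day 2 and uninduced kidneys. Divide copies inside the floxed region by copies outside it to obtain R. With R0 from wild type, your percentage is 200 × (1 − R/R0).

Expect the late value to disappear into control scatter, which can span several percentage points. Build your measurement around 1% or less by counting the recombined junction too. At 1%, you have about 170 deleted copies per 100 ng, so merge wells until you have at least 100 positives.

Calibrate that assay and apply it at both ages, because leftover circles of excised DNA can make the ratio understate deletion. These expectations rest on little data, and your pilot should decide whether they fit your line.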